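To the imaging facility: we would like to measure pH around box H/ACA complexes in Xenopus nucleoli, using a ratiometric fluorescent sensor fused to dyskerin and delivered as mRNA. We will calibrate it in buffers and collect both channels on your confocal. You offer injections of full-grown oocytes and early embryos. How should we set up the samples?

Uneven expression is the usual concern with sensors, but your ratiometric readout takes care of that.

We would look harder at using a resident protein as a delivery address. That works only if the destination is accepting new copies. An established assembly whose members rarely leave may accept very few, stranding the cargo outside.

In an oocyte, your sensor would remain largely in the nucleoplasm. Any faint signal over a nucleolus could come from unbound protein, and you would wrongly assign its pH to the complexes.

Tagged dyskerin fails to build up detectably in oocyte nucleoli, unlike its partners Gar1 and Nhp2, probably because its sites are already occupied. It does build up in embryos, so book those. We suggest 100–500 pg at the one-cell stage, titrated to the lowest usable signal, with imaging about a day later, after gastrulation. Before taking any pH readings, confirm that this particular fusion is clearly brighter in nucleoli than in the surrounding nucleoplasm.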